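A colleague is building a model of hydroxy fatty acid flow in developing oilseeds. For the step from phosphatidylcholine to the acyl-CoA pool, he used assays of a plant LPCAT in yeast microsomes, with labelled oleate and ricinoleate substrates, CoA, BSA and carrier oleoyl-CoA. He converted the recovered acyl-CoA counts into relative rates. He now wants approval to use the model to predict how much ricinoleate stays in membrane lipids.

The rates need remeasuring before the model runs. They combine plant transfer activity with yeast thioesterase activity, which attacks ricinoleoyl-CoA some five times faster than oleoyl-CoA in the absence of BSA. His BSA preserves oleoyl-CoA while leaving ricinoleoyl-CoA exposed, and the carrier does not compensate. Practically all the ricinoleate removed from PC is thus missing from his figures. The model would retain too much in membranes and might suggest a bottleneck at a step that actually favours ricinoleate.

He should collect the chloroform phase as well as the aqueous phase and denatured protein. After counting each free fatty acid by TLC and each acyl group in the washed acyl-CoA fraction, he should use:

transfer = (acyl-CoA dpm + free acid dpm − summed empty-vector dpm) / specific radioactivity

Assigning that total to LPCAT also requires a control with DTNB in excess over free thiols. Scavenging CoA should suppress both products, while direct phospholipase cleavage should continue. Finally, he should not copy the yeast hydrolysis rate into the seed model, because seed membranes need their own stability test.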